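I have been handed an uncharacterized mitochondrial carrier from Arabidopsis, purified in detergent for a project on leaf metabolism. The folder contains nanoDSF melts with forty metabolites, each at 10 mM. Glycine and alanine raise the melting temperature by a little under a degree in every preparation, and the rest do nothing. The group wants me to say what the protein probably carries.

Glycine would suit a leaf mitochondrion, but all I have is one protein compared with buffer. Even at 10 mM, glycine and alanine can add roughly 0.5–1°C to carriers that transport something else. That effect would repeat nicely, appear with both similar molecules, and top a library that lacked the real substrate.

So I need other proteins. I will ask for phosphate, ADP/ATP and dicarboxylate carriers and melt them alongside mine with each hit at 10 and 50 mM, matching buffer, detergent and lipid. For each protein I will subtract its own compound-free Tm, taking errors from independent preparations. The effect is known from only a few carriers, so this also tells me its size in our conditions.

If mine shifts while the others stay within error, or shifts far more than they do, I will move to liposome uptake. If they all rise similarly, I will report no convincing candidate and widen the library. Today I can say only that these shifts are compatible with nonspecific stabilization.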